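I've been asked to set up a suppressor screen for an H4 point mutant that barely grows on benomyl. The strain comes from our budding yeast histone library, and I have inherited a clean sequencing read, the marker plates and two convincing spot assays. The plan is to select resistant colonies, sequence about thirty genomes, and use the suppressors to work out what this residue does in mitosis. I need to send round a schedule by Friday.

The natural first move is to spot the stock again and choose a selective dose. But that only retests the same cells. If a secondary mutation causes the sensitivity, I'll spend thirty genomes finding suppressors of the wrong thing. The stock could also have become diploid, with its markers and mating intact, and my backcrosses would then yield mostly dead spores. Even a strong library phenotype can disappear or worsen in a remade strain.

So the schedule starts with a new parent:

1. I'll integrate the marked allele at one H3-H4 locus of a fresh haploid and verify it by flanking PCR and sequencing.
2. I'll cross in the deletion of the other locus, making a wild-type control the same way.
3. I'll check DNA content by flow cytometry against known haploids and diploids, then freeze several independent isolates.
4. I'll spot them with and without benomyl and confirm that sensitivity segregates with the allele.

Selection starts only if the phenotype survives these tests. For now, I can say only that the library strain is sensitive.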